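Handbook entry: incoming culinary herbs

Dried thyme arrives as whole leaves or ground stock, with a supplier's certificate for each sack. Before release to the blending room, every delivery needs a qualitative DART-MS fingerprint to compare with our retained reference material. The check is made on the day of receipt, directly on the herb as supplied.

1. Enclose both forms, because even whole leaves held in forceps can scorch and shed into the inlet.
2. Wearing gloves, fold a 7 cm filter paper twice into a cone. Load the tip with 10 mg of leaf or 20 mg of powder. Paper retains solids but passes vapours.
3. Clamp it shut with the tip on the gas axis, so exposure is repeatable.
4. Run for 30 seconds, starting at 350 °C for leaves or 200 °C for powder. Exceeding 400 °C or one minute risks charring.
5. Run empty cones to identify background and carryover.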